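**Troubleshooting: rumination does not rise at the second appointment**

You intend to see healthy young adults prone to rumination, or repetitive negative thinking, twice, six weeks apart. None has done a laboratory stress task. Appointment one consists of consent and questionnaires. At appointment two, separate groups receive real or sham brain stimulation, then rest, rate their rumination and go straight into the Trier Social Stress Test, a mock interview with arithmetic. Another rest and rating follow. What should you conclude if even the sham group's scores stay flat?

Read the result at face value. Reliable rumination increases do almost vanish in healthy young high ruminators who retake this test after about six weeks, when scored against a rest preceding control tasks and stimulation. That involves an earlier exposure, however, and your first appointment contains only paperwork. Your baseline also directly precedes the stressor, leaving no intervening tasks during which scores could fall. Compare the groups' changes as usual, give confidence intervals, and report that this session produced no detectable rise in rumination under sham.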